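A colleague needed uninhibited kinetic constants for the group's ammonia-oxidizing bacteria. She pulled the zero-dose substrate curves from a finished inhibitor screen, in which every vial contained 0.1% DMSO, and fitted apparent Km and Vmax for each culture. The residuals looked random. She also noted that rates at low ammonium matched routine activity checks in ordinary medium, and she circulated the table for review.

The telling detail is that her only comparison with solvent-free cells was at low ammonium. There, v = Vmax × S/(Km + S) depends mainly on Vmax/Km, so a fall in both constants is nearly invisible. DMSO at 0.1% can cause just such a fall, of roughly 10% to a third, with no growth penalty. Nitrosospira multiformis seems more affected than Nitrosomonas europaea. The effect has not been consistent across labs, so she should establish its size in these strains.

She should halve about four independent washed cultures per strain, add DMSO to one half, and take both halves through to substrate saturation at identical pH and temperature. Separate fits will give a paired ratio for Km and another for Vmax. Exponentiating mean ± t × SD/√n of the log ratios gives the 95% intervals.

Her zero-dose curves can serve as uninhibited references only if both intervals stay within a margin she sets beforehand. Until then, the table should say that its values were measured in DMSO and are probably underestimates.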